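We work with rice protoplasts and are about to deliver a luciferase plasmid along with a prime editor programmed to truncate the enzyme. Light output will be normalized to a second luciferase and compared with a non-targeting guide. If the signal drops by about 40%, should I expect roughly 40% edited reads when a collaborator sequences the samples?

Comparing only with a non-targeting guide credits all lost light to editing, which may be wrong. With plasmid reporters in HEK293T cells, a targeted nickase lacking reverse transcriptase gives modestly less protein than a non-targeted editor, despite similar mRNA. In protoplasts, that is a risk to check. Sequencing may also count plasmids that were never expressed or edited, so your edited fraction could be below 40%. Test both editor and nickase with targeting and non-targeting pegRNAs, report the light as signal reduction, and let the amplicon reads supply your efficiency.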